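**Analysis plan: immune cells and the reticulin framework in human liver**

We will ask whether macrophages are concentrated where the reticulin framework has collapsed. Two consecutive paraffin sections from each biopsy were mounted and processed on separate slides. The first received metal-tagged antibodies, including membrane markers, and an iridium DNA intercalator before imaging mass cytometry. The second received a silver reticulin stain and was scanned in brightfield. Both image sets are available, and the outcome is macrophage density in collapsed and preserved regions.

We will segment cells directly from the iridium and membrane channels, with routine visual checks. Iridium can become unreliable when silver nitrate is subsequently applied to the same section, because flakes of both metals can imitate nuclei. In that setting, silver should be withheld and other channels used for the outline. Our silver stain was performed on a separate slide, so the reagents never met and no change is needed. We will align each image pair, transfer the reticulin annotations and compare macrophages per square millimeter between regions within each biopsy.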